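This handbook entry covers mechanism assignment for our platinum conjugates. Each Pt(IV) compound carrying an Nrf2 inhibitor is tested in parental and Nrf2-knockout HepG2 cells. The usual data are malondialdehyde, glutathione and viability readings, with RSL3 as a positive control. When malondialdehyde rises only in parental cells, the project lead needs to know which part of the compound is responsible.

Measure uptake and release in both genotypes before assigning a mechanism. Nrf2 deletion can weaken the reduction that activates Pt(IV), even when baseline peroxidation is high and RSL3 works.

1. Dose-match the conjugate, cisplatin, ligand, and cisplatin plus ligand, alongside vehicle. Cisplatin bypasses reduction, so its success where the conjugate fails points toward uptake or activation.
2. At several times, determine total platinum and the ratio of DNA-bound to total platinum. This is the deciding step, because the total shows accumulation and the ratio tracks release.
3. Log raw baselines and glutathione depletion (1 − treated/vehicle) as background. Glutathione cannot certify activation, since protein cysteines may be the reductant.
4. Include Nrf2 overexpression, which probes the target while sparing activation.
5. Repeat step 2 in parental cells given buthionine sulfoximine, because reports on glutathione dependence conflict and your compound may differ.

A lower knockout ratio with similar totals indicates impaired activation. Matching totals and ratios, with assay headroom, support target dependence. Until then, record only "no response in the knockout."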